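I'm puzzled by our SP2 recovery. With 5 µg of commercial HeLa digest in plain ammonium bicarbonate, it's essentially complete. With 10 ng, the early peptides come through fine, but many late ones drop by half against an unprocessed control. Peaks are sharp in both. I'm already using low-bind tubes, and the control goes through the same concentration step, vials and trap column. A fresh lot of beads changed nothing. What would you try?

I'd add polyethylene glycol (PEG) before binding. Your control points to hydrophobic peptides sticking to the beads or binding tube, a small fixed loss that is invisible at 5 µg. PEG probably competes for those surfaces, and SP2 removes most of it.

Compare these at 10 ng, in triplicate:

- Bring the digest to 0, 0.01 or 0.1% PEG (equal parts 200, 400, 600, 3000, 4000 and 8000). Use the lowest that works, keep the trap and watch for carryover, as long-term instrument effects are uncertain.
- Elute twice with 0.015% dodecyl maltoside (DDM) in your usual eluent, sonicating briefly. Add DDM to the control too.
- Use a quarter of the beads to reduce surface area, keeping acetonitrile at 95% or above and avoiding overdrying.
- Elute in 20% acetonitrile, then evaporate it before trapping so that early peptides are retained.

To locate the loss, move the already eluted beads to a fresh tube and extract beads and original tube separately with DDM. If recovery stays poor, skip SP2 for clean, low-input digests and desalt on the trap.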